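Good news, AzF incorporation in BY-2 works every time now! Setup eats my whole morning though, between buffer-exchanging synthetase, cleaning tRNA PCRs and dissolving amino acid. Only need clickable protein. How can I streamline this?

Make all three in bulk and freeze single-use aliquots, which should cut setup to about 20 minutes of thawing and mixing.

1. Check whether you need the synthetase at all. With the E. coli tyrosine suppressor tRNA, BY-2 lysate can incorporate AzF without it, probably through host synthetases, though yield may be lower. If you do need it, buffer-exchange the whole prep once. A reasonable starting buffer is 25 mM HEPES at pH 7.5, 150 mM potassium acetate or glutamate, and 10% glycerol. Aim for a 25 to 50 times stock so little buffer carries over, then snap-freeze and store at −80 °C. If your present stock is already that concentrated, try adding it directly.
2. Pool a large batch of tRNA PCR, clean it once and store aliquots at −20 °C. If the template goes straight into the lysate, test unpurified PCR product at about 5% of the reaction volume, since you may not need the cleanup. If you transcribe it separately, make one large RNA batch and keep it at −80 °C.
3. Dissolve AzF at 50 to 100 mM in your usual solvent, or just enough dilute NaOH, and freeze it in foil at −20 °C. Keep it separate from the enzyme and RNA, which alkali damages.

Before switching, run your current recipe beside the frozen reagents, with each shortcut tested separately and a no-AzF control. Include a reaction lacking only the synthetase too. If that gives enough clickable protein, and mass spectrometry shows AzF only at the intended site, you can drop that prep altogether. Recheck with each new lysate lot, tRNA or analogue.

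Judge the results by clickable product, since full-length protein alone doesn't prove the azide is there. Remove free AzF by desalting or tag purification, because it competes for the label, then add about 20 to 50 µM DBCO dye for an hour or two and scan a gel. Keep DTT and TCEP out of your purification buffers, as they can reduce the azide.

If you keep making the same protein, the biggest saving is to run one large batch and freeze the purified product. Scale up with more wells at your usual volume or a shallow layer in a shaken flask, because BY-2 lysate needs good aeration.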